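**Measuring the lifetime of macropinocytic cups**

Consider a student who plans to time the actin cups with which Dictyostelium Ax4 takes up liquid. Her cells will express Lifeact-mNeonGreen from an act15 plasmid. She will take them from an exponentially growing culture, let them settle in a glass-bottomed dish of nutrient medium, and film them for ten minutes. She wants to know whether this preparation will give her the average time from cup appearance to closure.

The preparation is suitable. A fluorescent reporter has to perform at the stage being filmed, and Lifeact-mNeonGreen labels actin well in growing amoebae.

The choice of tag takes more thought when Ax4 is developed into slugs. By that stage, plasmid-expressed mNeonGreen can lose much of its fluorescence if it stands alone or follows its partner. Because laboratories do not all find the same thing, anyone imaging slugs should compare them with growing cells before deciding whether to change a construct.

This student's cells come straight from a growing culture and remain in nutrient medium throughout the recording. Both Lifeact orientations work in such cells, so she needs neither a different fluorophore nor a developmental test.

She should excite at 488 nm, collect through a 525/50 filter, and take frames every few seconds at modest laser power. For each cup whose whole course is captured, she subtracts the time of first appearance from the time of closure. She then averages those lifetimes within each cell and reports the mean across cells.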